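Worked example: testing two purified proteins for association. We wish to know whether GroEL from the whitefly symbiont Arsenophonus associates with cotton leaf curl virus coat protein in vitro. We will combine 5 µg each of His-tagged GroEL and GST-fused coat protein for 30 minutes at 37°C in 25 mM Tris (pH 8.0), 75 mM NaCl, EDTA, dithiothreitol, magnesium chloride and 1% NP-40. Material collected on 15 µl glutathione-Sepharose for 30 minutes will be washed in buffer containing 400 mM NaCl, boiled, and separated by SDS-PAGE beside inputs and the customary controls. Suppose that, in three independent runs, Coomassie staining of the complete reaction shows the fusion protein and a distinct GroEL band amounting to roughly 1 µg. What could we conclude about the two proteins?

Glutathione-Sepharose captures GST and whatever is attached to it. His-tagged GroEL has no glutathione-binding tag, so it should wash away unless something on the beads holds it. Because both proteins are purified, retention does not depend on a bridging factor from the insect or plant.

Could GroEL be held by GST or the resin itself? The customary controls for a pull-down, GroEL with GST alone and with bare beads, test exactly this on the same gel. To explain the result, they would have to retain a comparable band, and that is unlikely. Roughly 1 µg is a fifth of the input, recovered on only 15 µl of beads after binding in 1% detergent and washing in 400 mM salt. Background under such conditions is usually a trace, and GroEL has little affinity for a compact, folded protein such as GST. Liquid trapped among washed beads could not carry that much either, and three independent runs exclude a single poor wash.

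With those control lanes showing the expected blank or faint background, we conclude that Arsenophonus GroEL associates directly with the coat protein in vitro. The association is reproducible and stable enough for about 20% of the added GroEL to remain bound through high-salt washing.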